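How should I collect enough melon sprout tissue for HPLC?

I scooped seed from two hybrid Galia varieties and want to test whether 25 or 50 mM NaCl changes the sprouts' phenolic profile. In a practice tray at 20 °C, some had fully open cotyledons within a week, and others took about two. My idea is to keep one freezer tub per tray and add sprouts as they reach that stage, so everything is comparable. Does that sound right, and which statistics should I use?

Use two tubs per tray, one for early sprouts and one for late, and put that cohort label in your model. Melon sprouts that look identical but were ready a week apart can differ severalfold in a phenolic class, often more than your salt doses will change it. Salt can also raise a compound in one cohort and barely touch it in the other. A single tub hides this, and if salt slows some sprouts, the altered blend can pass for a chemical response.

1. Germinate about 200 seeds of each variety to choose your windows. Sow enough that even a tray's smaller cohort gives about 0.1 g of dry tissue, and keep the varieties apart.
2. Around day 6, take only sprouts with fully expanded cotyledons. Repeat around day 14, counting and discarding overgrown ones. Allow salted trays one or two more days. If sprouts become ready continuously, pick daily into windows fixed beforehand.
3. Count, weigh, freeze and freeze-dry each tub's contents separately, noting dry mass. Always take the same organs, and record shoot and root lengths, because late shoots can be much shorter.
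4. Fit salt × cohort × variety for each compound and class. Make tray a random effect, since its two tubs are not independent replicates. Don't rely on total phenolics, where opposite shifts can cancel.
5. Compare doses within each cohort and report cohort shares. For a whole-tray figure, use C = (1 − w)E + wL, with E and L the early and late concentrations and w the late share of dry mass. Recalculate with the control's w to see how much the changed blend contributes.

The evidence for this is slim and varieties can behave oppositely, so check yours. If a pilot shows similar composition and salt responses in both cohorts, one tub will do. Splitting also won't tell you whether germination speed, exposure time or genotype causes a difference.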